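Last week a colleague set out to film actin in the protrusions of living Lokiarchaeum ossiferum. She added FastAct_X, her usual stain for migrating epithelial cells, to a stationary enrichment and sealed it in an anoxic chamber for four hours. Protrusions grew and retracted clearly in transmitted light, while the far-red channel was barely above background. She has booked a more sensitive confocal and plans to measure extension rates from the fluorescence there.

She should change the probe before changing microscopes. Despite their usefulness in animal cells, FastAct_X and SiR-actin scarcely label this organism, so the dim image says little about its actin. The original SPY650-FastAct does label its bodies and moving protrusions. She should dilute that 1:1,000 into the culture, incubate anaerobically for at least three hours, and excite at 640 nm. Her rate measurement also needs revising, because FastAct slows extension by very roughly half. She should locate actin by fluorescence, then calculate native length change per minute from unstained cells of the same enrichment.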